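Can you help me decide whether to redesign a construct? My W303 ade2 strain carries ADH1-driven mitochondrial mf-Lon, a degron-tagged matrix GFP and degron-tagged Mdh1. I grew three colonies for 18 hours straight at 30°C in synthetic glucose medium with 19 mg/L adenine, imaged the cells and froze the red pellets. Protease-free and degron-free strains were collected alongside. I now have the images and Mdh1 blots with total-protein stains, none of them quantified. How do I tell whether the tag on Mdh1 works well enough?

You can settle this with an ordinary comparison against your controls. This system gives false negatives when ade2 cells are collected with adenine still plentiful, as in exponential or supplemented cultures. Yours grew for 18 hours on 19 mg/L and turned red, so they had already run short. There is no reason to regrow them.

1. Check the blot exposures. Use unsaturated images in which the control bands fall within the linear range, and compare lanes on the same membrane.

2. Measure each full-length Mdh1 band. Subtract the local background and divide by the total-protein signal in that lane.

3. Calculate the fraction remaining by dividing the normalized signal with protease by that of the tagged, protease-free strain. Depletion is one minus this fraction. Report all three cultures with their mean.

4. Examine the degron-free strain. Its Mdh1 should persist despite the protease. If that band is also weak, you cannot yet attribute the loss to the tag.

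5. Quantify mitochondrial GFP with identical settings across strains. Use the controls harvested alongside, since untagged mitochondrial GFP gets brighter in cultures like these. With a working protease, most cells should have lost most of their tagged signal.

6. Read the two measurements together. If both GFP and Mdh1 have fallen, the tag works. If GFP has fallen but Mdh1 has not, take that as poor degradation of this fusion, verify that its degron is intact and consider a different linker. If neither has fallen, check protease expression and mitochondrial import before changing Mdh1.

7. Decide whether the remainder suits your purpose. No single cutoff applies, because a small amount of an abundant enzyme may still support its function. Keep the construct if the loss is reproducible and large enough for your planned assay. Include a protease-only strain in that assay, since ADH1-driven mf-Lon mildly impairs respiratory growth by itself.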